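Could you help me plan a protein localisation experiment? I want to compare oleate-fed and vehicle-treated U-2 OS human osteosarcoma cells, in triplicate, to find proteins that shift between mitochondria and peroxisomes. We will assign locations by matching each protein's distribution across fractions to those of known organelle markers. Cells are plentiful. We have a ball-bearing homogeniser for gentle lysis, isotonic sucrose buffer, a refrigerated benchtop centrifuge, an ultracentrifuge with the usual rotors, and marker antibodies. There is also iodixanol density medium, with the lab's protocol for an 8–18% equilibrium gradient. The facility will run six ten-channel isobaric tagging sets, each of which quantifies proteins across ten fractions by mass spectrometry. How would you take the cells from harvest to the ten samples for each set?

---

We could get ten fractions from either the gradient or successive spins, so what matters is which gives mitochondria and peroxisomes different profiles. If their profiles coincide, a protein that moves between them will look exactly like one that stays put.

The gradient is tempting because equilibrium separation usually resolves organelles well. But 18% iodixanol in isotonic sucrose is only about 1.12 g/ml. From memory, mitochondria band near or above that density and peroxisomes are denser still. Both could therefore collect at the bottom, giving a handsome map of lighter membranes and no answer to our question. Replicates would only reproduce the overlap.

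Would successive spins do better? They depend strongly on size, and mitochondria generally pellet earlier than the smaller peroxisomes, though labs report mixed results on how well this separates the two. The pellets will overlap, but profile matching needs only distinct distributions, and we can concentrate our steps in the relevant range. Oleate might alter organelle size or attach organelles to lipid droplets, mimicking relocation, but markers should move too, and each set has its own. Peroxisome rupture is less worrying with gentle isotonic lysis.

I am fairly confident that differential centrifugation is the better choice. Harvest each treated and vehicle pair together, wash, and homogenise equal cell numbers in cold sucrose buffer with protease inhibitors. Clear intact cells at 200 g for five minutes. Spin successive supernatants at 1,000, 3,000 and 5,000 g for ten minutes each, then 9,000, 12,000 and 15,000 g for fifteen each, 30,000 g for twenty, and 80,000 and 120,000 g for forty-five each. Nine pellets and the precipitated final supernatant make ten samples. Solubilise, digest and label equal protein amounts, using one set per replicate of each condition.

Because those speeds are starting estimates for your cells, blot one trial series from each condition for mitochondrial and peroxisomal markers, adjusting the middle spins if they track together. Once their profiles clearly differ in both conditions, prepare the six sets for the facility.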